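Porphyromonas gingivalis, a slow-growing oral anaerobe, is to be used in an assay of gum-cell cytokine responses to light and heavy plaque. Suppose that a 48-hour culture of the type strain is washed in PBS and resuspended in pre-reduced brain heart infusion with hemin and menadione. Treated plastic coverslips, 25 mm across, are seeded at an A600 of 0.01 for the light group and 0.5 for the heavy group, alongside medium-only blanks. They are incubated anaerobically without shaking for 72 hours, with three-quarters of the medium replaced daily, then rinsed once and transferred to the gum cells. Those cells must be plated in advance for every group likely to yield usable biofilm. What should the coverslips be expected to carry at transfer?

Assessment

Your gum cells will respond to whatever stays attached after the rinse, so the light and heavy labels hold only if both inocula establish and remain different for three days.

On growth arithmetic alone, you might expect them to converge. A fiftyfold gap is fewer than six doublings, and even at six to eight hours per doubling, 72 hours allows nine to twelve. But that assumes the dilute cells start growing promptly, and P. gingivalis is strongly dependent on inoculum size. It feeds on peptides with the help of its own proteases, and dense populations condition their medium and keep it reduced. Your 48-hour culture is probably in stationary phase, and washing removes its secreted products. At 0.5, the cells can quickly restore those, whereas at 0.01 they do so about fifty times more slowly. Still, your broth is already reduced and rich in peptides, and 0.01 represents roughly ten million cells per millilitre. A lag is plausible, but attached cells will largely escape the daily changes and have three days to multiply.

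Does an easy start in broth mean more material after rinsing, though? At 0.5 the culture is already near saturation, and its cells could either build a film or merely settle loosely. I could not predict which from the protocol. The experimental evidence, so far limited and unquantified, is that heavier seeding of this organism on plastic reduces biofilm and can prevent it, whereas 0.01 establishes well despite feeding. The reason is unknown.

With moderate confidence, I would expect well-coated light coverslips, sparser or bare heavy ones, and no biofilm on the blanks. Hold off plating gum cells until a trial series from 0.003 to 0.5, rinsed and stained with crystal violet, identifies two distinct loads. If cloudy wells yield bare coverslips, lower the inoculum first.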